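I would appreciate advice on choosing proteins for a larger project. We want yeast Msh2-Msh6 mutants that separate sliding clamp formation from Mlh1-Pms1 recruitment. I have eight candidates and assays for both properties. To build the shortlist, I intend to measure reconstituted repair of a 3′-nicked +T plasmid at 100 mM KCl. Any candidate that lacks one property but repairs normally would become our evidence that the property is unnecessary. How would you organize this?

Your argument depends on "repairs normally," so secure that finding before you shortlist. Msh2-Msh6-S1036P would earn that description in your buffer. At 140 mM KCl, however, it activates Mlh1-Pms1 very poorly and its repair falls, while wild-type repair is maintained. So far this masking rests on S1036P alone, but a similar candidate could lead you to dismiss a property that matters at slightly higher salt.

Begin with a salt budget. Multiply the volume of each component by its KCl concentration, sum the products and divide by the final volume. Include storage and dilution buffers, and top up so that every candidate matches wild type.

Next comes the main change to your plan: run repair at both 100 and 140 mM total KCl, with wild type alongside and a reaction lacking Mlh1-Pms1 for background. If wild type loses activity at the upper value, try 120 mM. A nuclease-dead control cannot replace this comparison, because S1036P shows endonuclease-dependent repair at 100 mM.

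Then measure nicking at both totals with a denaturing gel and Southern blot. Matching the salt brings repair and nicking into agreement for S1036P, whereas comparing repair at 100 mM with nicking at 140 mM could suggest a false separation of functions. For the same reason, I would match the salt in your clamp and recruitment assays where possible.

Do not read a loss of nicking as a loss of recruitment, since exactly what salt interferes with is unresolved. Also test your finalists in yeast. G1142D cannot form sliding clamps, yet it repairs fully at 100 mM and activates nicking at 140 mM, and it is still repair-defective in cells.

Put candidates that drop at 140 mM while wild type holds into a separate, salt-sensitive group. Shortlist those that equal wild type in all four comparisons, and claim only that the missing property is unnecessary in these reactions at the stated KCl.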